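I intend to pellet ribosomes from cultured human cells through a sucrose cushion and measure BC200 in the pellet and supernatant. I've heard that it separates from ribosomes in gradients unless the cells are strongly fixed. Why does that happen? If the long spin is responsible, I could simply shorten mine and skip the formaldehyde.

The cause is unknown. Contacts might break during lysis or centrifugation, but neither has been demonstrated. Your readout, pellet ÷ (pellet + supernatant), comes after both steps, so a shorter spin addresses only one possibility. Fixing intact cells precedes both and is known to retain BC200 in gradients, which makes it the first choice for your cushion. Compare 0, 0.5, 1 and 2% formaldehyde. Take the lowest dose giving near-maximal pelleting and good lysis while an unrelated small RNA stays in the supernatant, then confirm association by an unfixed tagged-RNA pulldown.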